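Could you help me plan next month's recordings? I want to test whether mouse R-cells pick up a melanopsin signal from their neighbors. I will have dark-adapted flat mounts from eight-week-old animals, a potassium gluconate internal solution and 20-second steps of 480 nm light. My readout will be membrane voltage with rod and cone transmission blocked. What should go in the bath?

Most people would start with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. In R-cells, that spares some OFF input, producing a steady hyperpolarization and sometimes offset bursts that you could wrongly credit to neighbors. Include 1 μM ACET as well, which removes most of it.

Labs' results vary, so record voltage before and after adding ACET, with some cells left equally long in three drugs. Then search the four-drug traces for your melanopsin candidate, a slow depolarization that increases with brightness.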